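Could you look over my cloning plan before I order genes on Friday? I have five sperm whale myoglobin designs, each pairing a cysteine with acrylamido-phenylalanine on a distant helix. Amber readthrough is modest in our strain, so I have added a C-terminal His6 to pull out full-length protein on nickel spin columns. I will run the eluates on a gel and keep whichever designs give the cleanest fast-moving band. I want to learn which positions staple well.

Make one change before ordering: leave His6 out of all five genes. It would remove truncation products, but tagged, nickel-purified myoglobin carrying this electrophile can form dimers and oligomers at perfectly useful positions. Your screen could discard its best design. The evidence is qualitative and does not distinguish tag from resin or buffer, so order one tagged duplicate if you want to check.

1. Break the cells in 20 mM potassium phosphate with 10 mM NaCl at pH 6.0, where thiols should react slowly.
2. Capture the cleared extract on SP Sepharose Fast Flow, then ramp to 500 mM NaCl over 60 minutes at 1 mL/min.
3. Use a gel to choose fractions free of truncated protein.
4. Concentrate them and incubate overnight at about pH 8.5, giving open staples time to form.
5. Transfer into 50 mM potassium phosphate, pH 7.0, and quantify the fast, parent-like and dimer bands beside unstapled myoglobin.

Acrylamide stapling leaves the mass unchanged, so challenge each sample with iodoacetamide. A 57 Da gain marks cysteine that is still free.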